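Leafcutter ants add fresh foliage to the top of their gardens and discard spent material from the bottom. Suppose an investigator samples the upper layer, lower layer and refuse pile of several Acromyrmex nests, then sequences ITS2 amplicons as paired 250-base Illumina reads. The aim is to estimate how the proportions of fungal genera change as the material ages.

Such reads should be individually quality trimmed before filtering. In certain genera, base quality plunges in mid-read, and the faulty tails cause DADA2 to reject the pairs or fail to join them. Even the commonest refuse fungus can thus go unrecorded.

Remove primers and read-through, process all samples with Trimmomatic's paired-end SLIDINGWINDOW:5:20, and then filter, denoise and merge without fixed-length truncation. Because the range of affected fungi is unknown, compare genus counts with an untrimmed analysis. Confirm also that trimmed mates still overlap by at least 12 bases.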